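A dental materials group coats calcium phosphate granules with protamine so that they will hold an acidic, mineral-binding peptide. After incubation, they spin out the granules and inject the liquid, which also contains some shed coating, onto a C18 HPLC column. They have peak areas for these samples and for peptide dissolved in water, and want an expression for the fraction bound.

Write peak area as k × r × concentration, where k is detector response and r is the fraction eluting on time. Calibration then gives:

Apparent fraction bound = 1 − (r_sample/r_standard) × free/total.

Without protamine, acidic peptide can linger until the next injection, even through strong gradients. That lowers r_standard, so binding is understated. To bring the ratio toward one, add 75 µg/mL protamine to standards and granule-free samples alike, and rerun them, confirming clear solutions and resolved peaks. This dose rests on one peptide, so verify that a protamine-only blank following the highest standard contains negligible peptide.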